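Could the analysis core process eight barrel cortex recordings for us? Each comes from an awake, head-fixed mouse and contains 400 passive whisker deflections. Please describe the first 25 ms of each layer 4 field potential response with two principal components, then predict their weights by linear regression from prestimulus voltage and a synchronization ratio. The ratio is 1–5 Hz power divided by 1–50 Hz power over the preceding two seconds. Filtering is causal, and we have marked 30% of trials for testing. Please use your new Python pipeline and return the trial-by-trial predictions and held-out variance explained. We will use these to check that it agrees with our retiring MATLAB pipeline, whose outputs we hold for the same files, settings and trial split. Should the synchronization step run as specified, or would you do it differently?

What you need from this run is to learn whether two programs give the same answer to the same problem, and that sets the standard for the synchronization step. There are things one could debate about the ratio. Two seconds holds only two cycles at 1 Hz, so the low-frequency estimate will be noisy, and in an awake mouse both movement and arousal can affect it. Those points would matter when interpreting cortical state. Here, both pipelines receive the same samples and should reproduce the same noise. If we lengthened the window or changed the bands, any disagreement could come from either our change or a bug.

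Leakage of the response into its own predictors would be a concern too, but your filtering is causal and the window precedes the stimulus. Neighboring training and test trials may share slow fluctuations, which could make the variance explained optimistic. With an identical split, though, that optimism should be identical in MATLAB and Python.

Could the pipelines appear to agree while one computes the ratio incorrectly? If you compared only variance explained, they might, especially where the ratio contributes little. But you will have 120 held-out predictions per component in each of eight recordings. Unless the ratio's coefficient is essentially zero throughout, a different taper or band edge should leave differences well above rounding error. The more likely nuisance is a false alarm, because the sign of a principal component is arbitrary and two correct programs can return opposite weights.

We will therefore run the synchronization step exactly as you specified, with your settings and trial split, and return the predictions and held-out variance explained. When you compare them, align the component signs first, then look at the trial-by-trial differences against a tight numerical tolerance. I can't promise that the new code will match, since that is what you are testing, but I am confident that this is the right run for finding out.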